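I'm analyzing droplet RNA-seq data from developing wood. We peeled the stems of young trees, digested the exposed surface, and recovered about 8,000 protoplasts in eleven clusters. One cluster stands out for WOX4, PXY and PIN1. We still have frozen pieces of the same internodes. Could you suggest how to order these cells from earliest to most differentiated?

The usual approach roots the trajectory where cambial markers peak, but ray parenchyma can express all three of yours. Peeling removes most cambial initials, so your standout cluster may be an endpoint, and rooting there would reverse the ray lineage. In situ signal near the cambium can falsely confirm that root, because rays cross young xylem.

Establish the endpoints first.

1. Laser-microdissect your frozen internodes, taking fibers from transverse sections, pitted vessels from tangential sections, and rays from the center of tangential sections. Sequence three replicates of each.
2. Correlate every cluster with each reference across the whole transcriptome.
3. Count genes upregulated in both cluster and reference, using adjusted P below 0.05 and at least twofold enrichment. Name a cluster only where overlap and correlation agree.
4. Seek separate ray and fusiform origins among the remaining clusters, following each endpoint's genes backward. These origins remain hypotheses without lineage tracing.

Results differ between labs, so this may not apply to your trees. Check whether your standout cluster actually matches rays and expresses photosynthesis genes.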